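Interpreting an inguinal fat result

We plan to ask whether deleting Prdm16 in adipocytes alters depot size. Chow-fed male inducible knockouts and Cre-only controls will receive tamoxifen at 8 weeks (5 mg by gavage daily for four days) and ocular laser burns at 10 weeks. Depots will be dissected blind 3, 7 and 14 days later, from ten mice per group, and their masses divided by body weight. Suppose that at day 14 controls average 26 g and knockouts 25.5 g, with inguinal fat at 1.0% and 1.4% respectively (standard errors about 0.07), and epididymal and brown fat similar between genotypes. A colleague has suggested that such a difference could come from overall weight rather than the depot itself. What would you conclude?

A ratio can rise because its denominator falls, so the colleague's suggestion deserves a calculation. Control inguinal fat weighs about 1.0% of 26 g, or 260 mg, and knockout fat about 1.4% of 25.5 g, or 357 mg. An unchanged 260 mg depot in the lighter mice would read only 1.02%. To reach 1.4%, the knockouts would have to weigh about 18.6 g. A smaller denominator would also raise the epididymal and brown fat percentages, which are similar between genotypes.

From the inguinal adipocyte's position, the experiment begins with four days of oil and tamoxifen, which can reduce feeding and transiently shrink fat stores. Two weeks later come anaesthesia, possible cooling and a brief sympathetic stimulus to release lipid. Control cells experience the same drug, Cre and handling, however, and by day 14 the acute disturbance has passed. The minutes spent awaiting dissection cannot shift anything near 100 mg of tissue. An interaction with tamoxifen recovery is not strictly excluded, but it would still be a consequence of genotype.

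Meanwhile, the knockout cell has spent nearly four weeks without Prdm16. At ordinary room temperature it receives continuing sympathetic signals, but is less able to sustain the beige, fuel-burning programme and would be expected to store more lipid. Inguinal fat depends particularly on this programme, whereas epididymal fat has little of it and established brown fat tolerates Prdm16 loss better in the short term. The pattern is therefore biologically coherent.

The knockouts have a selectively larger inguinal depot at day 14, by roughly 100 mg or 35 to 40%, and overall weight does not explain it. The difference of 0.4 percentage points is about four times its standard error of 0.1, giving a 95% interval of roughly 0.2 to 0.6. Reporting absolute masses alongside the ratios will answer the colleague. Attributing the gain to larger cells or lost beige character would require histology and Ucp1 measurements.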